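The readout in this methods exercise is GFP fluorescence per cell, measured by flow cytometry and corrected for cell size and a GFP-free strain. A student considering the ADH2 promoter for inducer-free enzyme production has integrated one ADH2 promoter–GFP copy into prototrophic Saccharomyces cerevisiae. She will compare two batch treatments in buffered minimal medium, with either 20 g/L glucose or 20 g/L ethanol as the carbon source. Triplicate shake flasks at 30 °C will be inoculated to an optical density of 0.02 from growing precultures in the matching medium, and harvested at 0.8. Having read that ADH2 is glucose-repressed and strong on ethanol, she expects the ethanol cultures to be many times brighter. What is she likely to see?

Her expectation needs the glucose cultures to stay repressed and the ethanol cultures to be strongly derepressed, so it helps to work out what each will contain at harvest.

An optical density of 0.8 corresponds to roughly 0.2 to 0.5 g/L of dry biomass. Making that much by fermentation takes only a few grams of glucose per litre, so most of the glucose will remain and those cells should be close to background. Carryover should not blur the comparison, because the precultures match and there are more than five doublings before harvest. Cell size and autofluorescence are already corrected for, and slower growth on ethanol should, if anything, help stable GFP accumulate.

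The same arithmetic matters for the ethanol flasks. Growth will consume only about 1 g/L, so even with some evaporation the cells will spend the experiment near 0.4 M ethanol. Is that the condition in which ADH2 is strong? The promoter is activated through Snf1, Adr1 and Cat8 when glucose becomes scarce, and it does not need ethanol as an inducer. What matters, then, is whether these cells are free of glucose and growing well enough to make protein. Ethanol is their only carbon source, and the prototrophic strain needs no supplements. A concentration of 20 g/L is about 2.5% by volume, an ordinary level for growing this yeast on ethanol. The inoculum comes from a culture already growing in that medium, so the cells have no change of carbon source to negotiate, and they will complete more than five doublings with plenty of substrate left. This is the very condition described by the statement that ADH2 is strong on ethanol.

The reporter should show that activity. Dilute, shaken cultures provide the oxygen GFP needs to mature, and the buffer limits acidification. The ethanol flasks will take longer to reach 0.8, but harvesting by density allows for that.

She is likely to see what she expects, with strong fluorescence on ethanol and a signal close to the GFP-free strain on glucose. The ethanol cultures should be many times brighter, although the exact ratio will be imprecise because the glucose value is so near zero. She can run the comparison as planned.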